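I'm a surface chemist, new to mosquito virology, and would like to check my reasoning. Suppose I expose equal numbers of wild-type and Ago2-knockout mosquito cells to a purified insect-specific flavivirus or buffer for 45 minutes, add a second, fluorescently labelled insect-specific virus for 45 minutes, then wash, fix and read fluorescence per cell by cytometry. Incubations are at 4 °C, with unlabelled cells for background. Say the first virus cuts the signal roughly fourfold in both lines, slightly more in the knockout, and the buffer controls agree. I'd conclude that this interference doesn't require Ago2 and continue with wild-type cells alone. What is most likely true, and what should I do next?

At 4 °C, endocytosis and viral replication are essentially stopped, so your fluorescence should mainly report particles attached to the cell surface. Ago2 works in the cytoplasm, cutting RNA under the guidance of small interfering RNAs. Most virologists would therefore expect it to be irrelevant over these ninety cold minutes, just as your result suggests.

Could Ago2 matter nonetheless? The most plausible route is indirect, with its loss changing the abundance of surface attachment factors before the experiment begins. But your buffer controls agree, which argues against a large change in binding capacity, and the interference is fully retained in the knockout. If Ago2 were required, the effect should shrink. The slightly larger reduction could easily be assay scatter or a difference between lines. Residual Ago2 activity in an imperfect knockout hardly rescues the idea either, because the incoming RNA should not have reached the cytoplasm.

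So the likeliest explanation is that the first virus reduces attachment of the second, by occupying shared sites or obstructing nearby ones. Purification makes carried-over medium components less likely. Since the first virus is still present when you add the second, interactions between particles in solution remain possible, and the result does not establish a shared receptor. That would change the physical explanation without bringing Ago2 back into it.

I am confident in your conclusion for the interference you measured. It does not tell you whether Ago2 contributes to exclusion during a warm, replicating infection, but that is a separate question from this binding effect. Continue with wild-type cells alone. A natural next experiment is to titrate the first virus, with and without a wash before adding the labelled one, to see whether the inhibition saturates and stays with the cell surface.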